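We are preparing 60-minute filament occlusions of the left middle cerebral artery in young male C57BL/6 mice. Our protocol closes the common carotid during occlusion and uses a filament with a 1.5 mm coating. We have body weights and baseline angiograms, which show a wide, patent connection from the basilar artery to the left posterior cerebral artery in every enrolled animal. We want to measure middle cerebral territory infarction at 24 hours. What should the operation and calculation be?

Start from the blood supply. Tissue dies when its remaining inflow is inadequate, and the posterior cerebral artery (PCA) has two possible sources, carotid and basilar. Closing the common carotid cuts the first. In the roughly half of C57BL/6 mice that lack the second, the hippocampus and thalamus can die too, about doubling the lesion. Such animals call for an open carotid, a temporary pterygopalatine tie, and a short coating.

Here, every angiogram shows a good basilar connection on the operated side. The PCA therefore keeps a supply, and the short coating should leave its origin clear. Proceed as usual: close the common carotid, advance the filament until Doppler flow falls by over 80%, and restore flow after 60 minutes.

Swelling inflates the apparent lesion, so derive the loss from surviving tissue. If C is contralateral hemisphere volume and S is surviving ipsilateral volume, infarct percentage is 100 × (C − S) / C.

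Laboratories differ on how much carotid handling matters, so look over the posterior sections during routine staining.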